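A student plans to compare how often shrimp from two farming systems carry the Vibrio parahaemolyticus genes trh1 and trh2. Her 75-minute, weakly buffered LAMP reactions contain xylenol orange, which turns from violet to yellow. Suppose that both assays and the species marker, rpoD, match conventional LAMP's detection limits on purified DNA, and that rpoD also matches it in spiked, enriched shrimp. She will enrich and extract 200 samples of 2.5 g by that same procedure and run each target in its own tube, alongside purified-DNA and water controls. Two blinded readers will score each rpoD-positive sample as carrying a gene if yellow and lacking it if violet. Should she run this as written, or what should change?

The readout is a contest between acid made and buffer present. A strong LAMP reaction releases protons on the order of a millimole per liter, and xylenol orange needs the pH to fall to about the mid-sixes before it looks yellow. An extract containing ten millimolar buffering material, diluted tenfold into the tube, is on the same scale. Shrimp and broth carryover could therefore leave a tube violet despite amplification.

The spiked rpoD result shows that this extraction does not defeat the chemistry generally. It does not show that the trh reactions have equal margin. Primer sets differ in speed and yield, and a slower one can finish within 75 minutes on clean DNA yet fall short of the color change in extract. Moreover, trh carriers are usually a minority of the species, and enrichment does not favor them. At one carrier per hundred cells, rpoD could be comfortably positive while trh sits near its limit.

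Neither control addresses that gap, because neither contains shrimp extract. Blinded readers would simply agree on the same false violet. If carryover differs between farming systems, the missed positives could create a difference as well as conceal one.

Other objections carry less weight. Water controls reasonably cover reagent contamination and spurious amplification, and separate tubes remove competition between targets. The 2.5 g portion limits sensitivity, but defines the same sampling unit for both systems. The untested step is treating violet as absence for the two genes she actually wants to count.

She should add one step before the survey. Spike trh-negative shrimp from both systems with low levels of trh1 and trh2 strains, enrich and extract as planned, and require each color assay to match conventional LAMP's detection limit. She should then report violet as "not detected." False negatives are a credible risk rather than a demonstrated fault, but rpoD cannot exclude them.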